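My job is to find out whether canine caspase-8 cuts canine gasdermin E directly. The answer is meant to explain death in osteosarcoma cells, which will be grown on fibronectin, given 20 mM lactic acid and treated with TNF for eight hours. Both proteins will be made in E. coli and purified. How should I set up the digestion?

Stray caspase-3 is the obvious worry, but E. coli has none to contribute. More troubling is that I would be judging an enzyme under conditions its cells may not provide. A default makes anything that works best elsewhere look feeble. An antibody that blocks the human death protein BAK after incubation on ice can seem useless against mouse BAK, which it binds more slowly, until that incubation is warmed.

My ice bucket would be the customary pH 7.4, since lactic acid can acidify these cells. I could see little cutting and wrongly write "indirect".

Caspase-8 is known, on slender evidence and without a mechanism, to cut gasdermin E much better at pH 6.5. It uses the same Asp270 as caspase-3, which it appears to bypass in acidified melanoma cells. For dog proteins that is only a suspicion. To settle it, I'll run 2 µM substrate with and without 100 nM enzyme at pH 7.4, 7.0 and 6.5, sampling at 0, 30 and 120 minutes. I'll also measure the treated cells' internal pH and make sure my series covers it.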